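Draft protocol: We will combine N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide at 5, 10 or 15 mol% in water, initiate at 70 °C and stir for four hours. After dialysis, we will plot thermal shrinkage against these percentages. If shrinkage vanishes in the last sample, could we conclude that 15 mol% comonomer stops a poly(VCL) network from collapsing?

Comments: The horizontal axis records what enters the flask. When ingredients react at unequal rates, the quicker can dominate the product and even keep the other out, so the axis may misdescribe every sample.

Here the methacrylamide dominates, probably because pyrazoles beside the backbone make chains too hydrophobic for VCL. Expect enrichment that grows with loading and pyrazole number, which can reach double the intended content and possibly almost pure comonomer at 15 mol%, however uniform the spheres. You would be blaming a suppressed collapse on a network that was never made. Please amend as follows.

1. Record proton NMR of each weighed, dialyzed, dried product in deuterated chloroform with benzyl benzoate.
2. Obtain comonomer moles, n, from a resolved pyrazole signal. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M.
3. Plot shrinkage against n/(n + v).
4. To reduce enrichment, add comonomer about three minutes after initiation, and remeasure.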